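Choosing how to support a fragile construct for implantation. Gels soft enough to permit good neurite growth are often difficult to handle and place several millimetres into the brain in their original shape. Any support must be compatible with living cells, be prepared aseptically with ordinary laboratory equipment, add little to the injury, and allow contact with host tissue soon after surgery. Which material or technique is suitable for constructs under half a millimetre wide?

I would use a thin-walled glass capillary or polyimide tube as a removable sheath, and withdraw it over a stationary plunger. It carries the insertion load, then leaves the gel in direct contact with the brain.

For a 400 µm construct, start with a bore of 420 to 450 µm and an outer diameter of 500 to 600 µm. Autoclave the tube and a close-fitting, flat-ended steel wire. Coat the bore with sterile 1% BSA for 30 minutes to reduce sticking, then rinse. Draw the construct in with medium, or cast it in place if you will implant within hours, since cells in a long, impermeable tube soon run short of oxygen.

Tissue can enter an open tip during descent and crush the gel, so cover the loaded tube with a sterile, close-fitting polyurethane sleeve, long enough to grip above the skull. Beforehand, close its end with a bag sealer, trim the seal to 0.5 mm and slit it lengthwise three times so it vents and tears. This adds about 150 µm to the diameter. Alternatively, make a track with a solid, rounded stylet no wider than the sheath, though it may close again.

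Open the dura, lower at 1 to 2 mm per minute, and pull the sleeve up to tear its seal. Fix the plunger to the frame just touching the construct, and retract sheath and sleeve at about 1 mm per minute. Wait two minutes before removing the plunger.

If the construct needs its own support, there are three good alternatives:

- A 1 to 3% agarose shell, cast in a capillary around a 160 to 200 µm acupuncture needle, is best for growing aligned axons for weeks beforehand. It persists, so host contact is mainly at the ends.
- A coat of 5 to 10% gelatin, set by brief cooling, helps when damage occurs during loading. It melts within minutes at body temperature, so keep it cool and still use the sheath.
- A thin coat of about 1% calcium-crosslinked alginate suits constructs that must stay warm, but delays contact along the sides.

Rehearse with bead-labelled gels in 0.6% agarose and then fresh brain, comparing length before and after delivery. Check that the seal survives insertion and tears without damaging the tip, switching to a steel needle if necessary. Keep air out of the tube, because a bubble behind the gel acts as a spring and makes release unpredictable.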